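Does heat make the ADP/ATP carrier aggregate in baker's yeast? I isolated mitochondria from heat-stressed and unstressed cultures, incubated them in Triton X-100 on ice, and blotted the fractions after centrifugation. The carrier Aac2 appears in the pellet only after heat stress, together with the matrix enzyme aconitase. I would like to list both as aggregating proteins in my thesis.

So far you have shown reduced extractability. Aac2 is embedded in membrane, so detergent alone may leave it in easily dispersed material, even beside truly aggregated matrix proteins. Sonicate half of each detergent lysate on ice before spinning, then compare pellet/(pellet + supernatant) between halves. Aggregation is supported if the heat-induced excess survives. If it disappears while a known aggregate remains, describe Aac2 as detergent-insoluble but sonication-sensitive. Evidence for this behavior is narrow, so check your settings in yeast: porin should dissolve while your aggregate control stays down.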